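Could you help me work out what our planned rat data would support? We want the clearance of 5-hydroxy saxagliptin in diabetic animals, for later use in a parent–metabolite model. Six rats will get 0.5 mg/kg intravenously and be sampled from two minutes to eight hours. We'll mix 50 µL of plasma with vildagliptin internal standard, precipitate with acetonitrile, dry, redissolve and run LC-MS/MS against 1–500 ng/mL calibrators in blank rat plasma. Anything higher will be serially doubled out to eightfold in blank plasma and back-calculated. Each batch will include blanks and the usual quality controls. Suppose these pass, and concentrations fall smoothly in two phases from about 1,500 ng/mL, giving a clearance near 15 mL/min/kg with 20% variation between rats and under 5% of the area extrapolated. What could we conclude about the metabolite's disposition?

If this clearance turned out wrong despite passing controls, I would look first at the diluted samples, since ordinary quality controls never go through that step. A peak of 1,500 ng/mL needs only two doublings to reach 375 ng/mL, and using blank plasma keeps the matrix matched to the calibrators. Even a consistent 5% error per doubling gives about 10% at the peak. If diluted samples account for roughly a third to a half of the area, clearance moves by about 5% or less. A substantial error would require something like a missed dilution factor, which should leave a step where the curve crosses 500 ng/mL. Your smooth profiles argue against that. A dilution control would document the point, but I would not expect it to change the result.

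The other place to look is the area you never sample. Your dose and clearance imply about 560 ng·h/mL in total. The first two minutes contribute roughly 50 ng·h/mL, or about a tenth, so modest back-extrapolation errors matter little. Tight binding to DPP-4 could produce a slow, low tail, but it would need to carry far more area than your extrapolation of under 5% suggests. It is more likely to affect the terminal half-life than the clearance.

You could conclude that intravenously administered 5-hydroxy saxagliptin has a total plasma clearance of about 15 mL/min/kg in these diabetic rats, with modest variation between animals and disposition consistent with two compartments. The dose and peak suggest an initial volume of roughly 0.3 L/kg. These are sound starting values for the metabolite part of your model, under the usual assumption that formed and injected metabolite behave alike, and they will help you estimate formation from parent-dosing data. They do not by themselves identify the elimination route, establish linearity across doses or show an effect of diabetes.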